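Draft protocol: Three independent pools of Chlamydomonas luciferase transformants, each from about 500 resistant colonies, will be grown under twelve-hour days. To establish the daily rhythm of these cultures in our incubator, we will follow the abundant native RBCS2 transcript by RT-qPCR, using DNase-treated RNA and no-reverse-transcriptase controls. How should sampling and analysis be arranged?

Comments: Genomic DNA carryover is already addressed by the DNase and controls. The design does resemble one in which a signal from a small minority fades into background. Unscreened pools can conceal transgene mRNA differences, probably because silent clones dilute the expressers. Evidence for that is modest and varies by lab, so anyone comparing transgenes should check their fraction expressing.

Your target, though, is a native gene that every clone transcribes, whether or not its luciferase works. There is no silent majority to dilute it, so use the pools as drafted.

1. Entrain the cultures for several days.
2. Sample every four hours over two cycles.
3. Check the controls as usual, and normalise to references that are stable across the day.
4. Plot 2^(−ΔΔCq) relative to dawn, treating each pool as one biological replicate.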